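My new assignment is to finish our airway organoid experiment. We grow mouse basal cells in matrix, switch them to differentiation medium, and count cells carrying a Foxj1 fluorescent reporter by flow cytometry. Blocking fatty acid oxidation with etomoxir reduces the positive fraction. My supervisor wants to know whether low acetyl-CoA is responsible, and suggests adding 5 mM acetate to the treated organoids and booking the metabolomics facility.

The booking can wait until I know what acetate alone does. That concentration can shut down airway differentiation, perhaps by feeding back on fat oxidation. My cytometer would then show no recovery even with acetyl-CoA replenished.

I need vehicle (V), etomoxir (I), acetate (S) and both (B) from three independent isolations, with equal pH and sodium, plus a starting sample. Using mean log reporter-positive fractions, rescue is (B − I)/(V − I), capped at roughly (S − I)/(V − I). A cap near zero means the test cannot answer us. I would then step the dose down and measure metabolites only if I found a tolerated one.

I also want to try causing the shortage. Without etomoxir, I will block SLC25A1 and ATP citrate lyase separately from the medium switch, then score ciliation and viability around day 10. Ciliation may fall, though labs get conflicting answers. If it holds, I must verify reduced histone acetylation and try knockdown or BMS-303141 before trusting that.

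The acetate evidence is slim and comes from insert cultures, so my organoids need their own check.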